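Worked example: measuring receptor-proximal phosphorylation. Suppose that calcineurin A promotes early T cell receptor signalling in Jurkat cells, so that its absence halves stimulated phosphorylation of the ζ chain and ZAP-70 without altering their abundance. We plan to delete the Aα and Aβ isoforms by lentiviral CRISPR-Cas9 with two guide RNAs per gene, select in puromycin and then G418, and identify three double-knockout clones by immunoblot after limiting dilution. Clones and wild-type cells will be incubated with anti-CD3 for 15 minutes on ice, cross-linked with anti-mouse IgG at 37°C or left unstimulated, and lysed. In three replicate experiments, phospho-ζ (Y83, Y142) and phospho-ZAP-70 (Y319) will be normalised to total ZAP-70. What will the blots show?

The stimulated knockout clones will show phospho-ζ (Y83 and Y142) and phospho-ZAP-70 (Y319) bands about half as intense as those of stimulated wild-type cells. Unstimulated lanes will be faint, total ZAP-70 will be similar throughout, and calcineurin Aα and Aβ will be absent from the clones.

Incubation on ice lets anti-CD3 bind while signalling is largely held back. Cross-linking at 37°C then clusters the receptors, and Lck phosphorylates ζ and the ZAP-70 recruited to it. Because losing calcineurin halves this phosphorylation without changing protein abundance, total ZAP-70 is a valid denominator for all three sites. With stimulated wild type set to 1.0, each normalised signal will be about 0.5.

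Could an unintended Cas9 cut change this picture? It would have to disrupt a gene affecting early receptor signalling, usually on both alleles, and do so in all three clones to shift them together. The clones share guides, so this is possible, but reasonably chosen guides cut unintended sites much less efficiently than their targets, and few such sites lie in relevant coding sequence. A chance mutation would more likely make one clone stand apart, and nothing here suggests one.

Across the three experiments, expect some scatter between clones around the same result: cross-linking induces phosphorylation in every line, but it reaches only about 50% of the wild-type level without calcineurin A.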